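A neuroscientist would naturally assume that a protein missed by two different antibodies is absent. Yet one long repeat protein in mice can evade both in tissue sections while showing up in denatured extracts. Its shape possibly hides it, and both stains need an accessible target.

Geneticists can be similarly reassured when two antibody-based maps show no regulatory protein at a stretch of DNA. Both can overlook an occupied site, perhaps because nearby machinery gets in the way. In each case, the second test needs whatever the first one needed.

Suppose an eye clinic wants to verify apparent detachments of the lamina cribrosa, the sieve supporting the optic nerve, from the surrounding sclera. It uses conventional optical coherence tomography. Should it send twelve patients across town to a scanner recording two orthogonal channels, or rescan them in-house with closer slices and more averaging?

The in-house option repeats the measuring principle, and so would reproduce any error built into it. It is the second antibody, or the second map. Here the shared requirement is that returning light match the polarization of a reference beam. Scleral collagen alters polarization, a property called birefringence, so sound tissue can look like a gap across many slices and in face-on views. Missing signal would become an extra diagnosis.

The trip is the better choice, provided the data are combined properly. Acquire a dense volume with balanced reference powers, and first find the gap in a reconstruction mimicking the conventional scan. Then add the two channels' intensities to make that slice polarization-independent. A gap that fills is an artifact, and one that remains, unshadowed, supports detachment. For patients who cannot travel, report a suspected defect with birefringence artifact not excluded.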